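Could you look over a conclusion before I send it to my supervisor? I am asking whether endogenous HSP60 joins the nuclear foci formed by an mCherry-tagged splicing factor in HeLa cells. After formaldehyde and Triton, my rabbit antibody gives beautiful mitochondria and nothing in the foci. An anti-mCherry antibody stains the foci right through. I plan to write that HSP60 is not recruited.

Neither control shows your antibody detecting HSP60 inside a focus. Anti-mCherry can enter while HSP60 epitopes stay hidden. Replace HSP60's mitochondrial targeting sequence with GFP, keeping the epitopes, and express this with and without your splicing factor. Stain identically, using a far-red secondary, and check that diffuse fusion is recognised. Compare background-subtracted focus-to-nucleoplasm ratios in green and far-red. Write "no detectable enrichment" only if the fusion concentrates in your foci and the antibody follows it. Otherwise, recruitment remains undetermined.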